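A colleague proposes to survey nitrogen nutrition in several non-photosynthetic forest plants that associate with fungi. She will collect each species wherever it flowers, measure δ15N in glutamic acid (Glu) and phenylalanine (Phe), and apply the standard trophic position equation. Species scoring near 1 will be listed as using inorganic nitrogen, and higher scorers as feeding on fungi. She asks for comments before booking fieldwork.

The decision rule needs replacing, because plants that live entirely on fungi routinely score about 1 or lower. Their Glu and Phe both stand roughly 10‰ above those of surrounding autotrophs, or nearer 15‰ with ectomycorrhizal partners. Taking one from the other discards the very enrichment she is looking for. The pattern recurs across Japanese species with different fungal partners, and she should anticipate it in hers.

The essential addition is a local comparison. Each target needs several autotrophs from the same 2 × 2 m plot, with plots replicated. She should use shoots free of fungus, as colonised roots may obscure the Phe signal. She can then compute ε = δ15N(target) − mean δ15N(plot autotrophs) for each amino acid and set it against the variation among references.

If both values stand well clear, she can report enrichment consistent with fungal nitrogen. Whether it arrived as amino acids or in inorganic form would remain open. I recommend proceeding once the references are added and the inorganic category is dropped.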